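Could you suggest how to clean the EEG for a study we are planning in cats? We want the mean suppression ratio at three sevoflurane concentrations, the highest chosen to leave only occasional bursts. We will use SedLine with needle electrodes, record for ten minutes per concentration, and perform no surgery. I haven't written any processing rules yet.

At your highest concentration, a correct recording will contain almost nothing. That is awkward for automatic cleaning of any kind, since a vanishing signal may leave mostly noise, and a valid observation can then be rated as faulty. The losses would cluster at one end of the scale.

For you, that end is the silence between bursts. A simple artifact cutoff could strip it out and flatten the top of your concentration curve.

I can't say that this happens in cats, but SedLine sometimes calls heavily suppressed EEG artifact in dogs lying perfectly still. It can also report very little artifact during profound suppression. The sparse canine evidence differs between anesthetics without explanation, so the flag can't tell you depth either way.

Export raw EEG, suppression ratio, muscle activity and artifact on one time base, and log impedance. Review flagged stretches by eye. High muscle activity suggests movement, and poor impedance suggests an electrode fault. A nearly flat trace with neither should stay in as likely suppression. In your first cat, calculate 100 × suppressed time / total time from the raw trace at each concentration, and compare it with the monitor's ratio before fixing your rules.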